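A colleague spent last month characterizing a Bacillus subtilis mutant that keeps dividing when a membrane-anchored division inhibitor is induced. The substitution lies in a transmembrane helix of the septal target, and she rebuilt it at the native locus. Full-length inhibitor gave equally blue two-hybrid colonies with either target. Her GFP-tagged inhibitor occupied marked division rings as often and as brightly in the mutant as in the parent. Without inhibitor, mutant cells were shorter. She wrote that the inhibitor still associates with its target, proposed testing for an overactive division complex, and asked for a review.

Her reading is sound, and she should proceed.

Unchanged two-hybrid colour deserves suspicion when it is the only evidence that a resistant target still engages its inhibitor. A helix substitution can abolish recruitment in native cells while the full-length pair gives its usual colour. In that situation, one images the inhibitor and retests binding with just the segment sufficient for localization.

Here the images already exist. The inhibitor reaches the rings normally, and because the allele replaces the native gene, no wild-type target could be bringing it there. Recruitment persists, so building truncations would not change her next experiment.

She should now compare length distributions of mutant and parent across independent cultures, without inhibitor and in the same medium and growth phase. Reproducibly short cells would fit hyperactivation. She can then ask whether the allele rescues a partly defective division mutant, as activating alleles often do. Her report should say that recruitment is retained, without claiming identical affinity, which neither colony colour nor imaging measures.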